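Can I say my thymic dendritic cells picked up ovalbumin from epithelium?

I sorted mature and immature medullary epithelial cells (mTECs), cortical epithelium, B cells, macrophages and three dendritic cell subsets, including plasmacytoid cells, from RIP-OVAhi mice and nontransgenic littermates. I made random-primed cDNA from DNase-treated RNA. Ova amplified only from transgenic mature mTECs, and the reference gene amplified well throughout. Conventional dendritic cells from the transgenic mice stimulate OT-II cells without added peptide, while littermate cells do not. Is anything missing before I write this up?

Best answer: You can go ahead with the ordinary analysis.

The time to worry is when Ova turns up in the dendritic cells themselves. Expect that in RIP-mOVA thymus, where several antigen-presenting subsets are positive by routine qPCR despite the shared insulin promoter. One possible cause, still unproven, is antisense RNA. Random primers copy both strands, and both give the same PCR product, so those positives need separate sense and antisense reverse transcriptions. Neither the promoter nor a chimera tracing tolerance to stroma tells you which cells contain the RNA.

You have surveyed your own line, and only mature mTECs amplified. Your assay could have detected either strand in dendritic cells and found neither. There is no unexpected signal for strand testing to explain.

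To finish:

1. Confirm that the no-RT and littermate wells are clean and that cDNA input was comparable across populations.
2. Calculate ΔCt as the Ova Ct minus the reference Ct wherever Ova amplified. Subtract the mean mature mTEC ΔCt to get ΔΔCt, and plot 2^(−ΔΔCt).
3. Mark the remaining populations as not detected and give the detection limit. Show each dendritic cell subset separately.
4. Report sort purity and an epithelial marker, so readers can judge whether stray mTECs could account for the T cell response.
5. Put the OT-II responses beside the expression data, with the littermate controls.

If those routine controls hold, you have cells that lack detectable transcript and still present the antigen, which supports transfer. State that ovalbumin is secreted in this line. Your experiment does not establish the route it took to the dendritic cells or show that a membrane-bound antigen would behave the same way.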